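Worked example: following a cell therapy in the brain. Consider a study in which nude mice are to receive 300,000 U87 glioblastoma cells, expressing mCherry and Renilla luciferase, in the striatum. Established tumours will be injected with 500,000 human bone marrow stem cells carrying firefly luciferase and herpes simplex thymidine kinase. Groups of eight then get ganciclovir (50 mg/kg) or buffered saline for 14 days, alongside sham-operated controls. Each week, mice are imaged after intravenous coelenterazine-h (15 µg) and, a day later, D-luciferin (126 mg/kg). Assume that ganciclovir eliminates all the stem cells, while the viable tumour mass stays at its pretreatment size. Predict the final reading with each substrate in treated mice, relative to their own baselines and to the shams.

A misleading result here would be apparent stem cell survival or apparent tumour change despite clean shams. Cell-free shams cannot reveal whether tumour Renilla luciferase produces light from D-luciferin. However, Renilla oxidises coelenterazine and lacks the ATP-dependent chemistry that D-luciferin requires, so even a large tumour would give no meaningful signal. Light left over from the previous day is equally implausible, because coelenterazine emission fades within minutes and the substrate is long gone by then.

Shams would also miss a change in coelenterazine delivery to the tumour. Its entry depends on perfusion and barrier leakiness, which treatment could alter. This could shift the reading moderately, but erasing it would require delivery almost to cease. That is unlikely in an established, leaky U87 tumour of unchanged viable mass, imaged at a consistent time after injection.

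With D-luciferin, treated mice should therefore fall from a clear baseline signal to background, indistinguishable from cell-free shams. With coelenterazine-h, they should remain at roughly their own baseline and clearly above the shams, which show only instrument background and substrate autoluminescence. Together, the readings indicate loss of the graft with a persisting tumour that has not grown.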